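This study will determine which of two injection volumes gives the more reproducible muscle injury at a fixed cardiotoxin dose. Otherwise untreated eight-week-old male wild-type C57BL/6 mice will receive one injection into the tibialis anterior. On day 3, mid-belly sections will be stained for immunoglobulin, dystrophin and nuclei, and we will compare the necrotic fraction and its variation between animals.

The primary outcome will be the number of immunoglobulin-positive fibres divided by all fibres in the section, multiplied by 100.

We considered whether uptake could overstate death. That concern arises in Atg16L1 hypomorphs, where qualitative imaging shows immunoglobulin and displaced dystrophin in many otherwise normal fibres beyond the day-3 lesion. Those fibres probably survive, as the region has lost its immunoglobulin and regained sarcolemmal dystrophin by day 6. In such mice, they need their own tally and a day-6 comparison with uninjured mutants before being called necrotic. Both of our groups consist of young wild-type males, whose injured tibialis anterior shows no such zone.

An observer unaware of injection volume will score complete cross-sections, using uninjured muscle to set the positivity threshold. Sections will be averaged to give one value per mouse. For each volume, we will report the mean, standard deviation and coefficient of variation.

We will therefore count every immunoglobulin-positive fibre as necrotic and choose the volume from the day-3 data alone.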